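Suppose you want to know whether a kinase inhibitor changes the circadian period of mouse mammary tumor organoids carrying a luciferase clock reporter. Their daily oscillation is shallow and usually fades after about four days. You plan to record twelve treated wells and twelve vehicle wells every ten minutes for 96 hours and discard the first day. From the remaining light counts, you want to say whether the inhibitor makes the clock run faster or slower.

The obvious analysis is to fit one curve per well and compare periods. With three weak cycles, however, the choice of estimator can decide the sign of the answer. In MCF7 Bmal1:luc cells given 50 μM nobiletin, troughs and rising crossings indicate shortening while falling crossings indicate lengthening. That reversal is known for one set of conditions and one de-trending method, so in organoids it is something to check for.

Begin by removing an exponential trend from each raw trace. Apply a rhythmicity test based on the fast Fourier transform at p < 0.05, and report the fraction of each group that passes.

Return to the raw counts, subtract a 24-hour moving average and smooth over 3 hours. Using hours 24 to 96, obtain five periods per well. One comes from a damped cosine fit. The others are the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings.

For each estimator, calculate the treated-minus-vehicle difference and shuffle the well labels 10,000 times. The p-value is the fraction of shuffles giving a difference at least as large in either direction. Multiply it by five for the Bonferroni correction. Then set the five differences side by side. This comparison matters most, and averaging them would hide any conflict. It exposes disagreement, though it has not been shown to improve accuracy over a cosine fit.

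If significant differences have opposite signs, repeat with only the rhythmic wells. Compare signs and sizes, since losing wells can itself remove significance. If directions now agree, report both analyses and call any effect tentative. Otherwise, try another reporter. Neither outcome tells you whether changing waveforms or noisy traces caused the conflict.

Report a direction when both groups are reliably rhythmic and several estimators significantly agree, with none significantly opposed. Call a lone significant result tentative, and report no detected change if there is none. If opposition persists or either group lacks a reliable rhythm, report the effect as unresolved.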